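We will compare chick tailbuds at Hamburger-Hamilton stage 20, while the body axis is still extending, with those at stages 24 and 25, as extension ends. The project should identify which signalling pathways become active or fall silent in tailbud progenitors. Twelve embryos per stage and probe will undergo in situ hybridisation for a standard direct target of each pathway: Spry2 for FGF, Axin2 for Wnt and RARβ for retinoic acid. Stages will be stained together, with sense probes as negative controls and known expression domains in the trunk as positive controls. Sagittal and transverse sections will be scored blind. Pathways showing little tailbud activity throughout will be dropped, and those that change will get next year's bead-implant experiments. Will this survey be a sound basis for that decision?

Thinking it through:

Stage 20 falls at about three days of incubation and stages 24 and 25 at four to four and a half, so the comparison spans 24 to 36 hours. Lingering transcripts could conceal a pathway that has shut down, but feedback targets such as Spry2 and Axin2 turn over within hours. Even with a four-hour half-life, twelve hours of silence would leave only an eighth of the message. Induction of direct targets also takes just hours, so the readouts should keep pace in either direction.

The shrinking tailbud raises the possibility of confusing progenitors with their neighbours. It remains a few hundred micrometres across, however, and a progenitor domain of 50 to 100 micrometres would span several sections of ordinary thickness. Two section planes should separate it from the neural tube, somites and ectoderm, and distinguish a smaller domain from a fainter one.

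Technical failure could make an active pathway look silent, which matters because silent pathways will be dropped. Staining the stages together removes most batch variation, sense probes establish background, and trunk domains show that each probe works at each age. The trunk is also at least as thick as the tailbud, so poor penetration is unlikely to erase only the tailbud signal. Those controls all concern detecting RNA, however, while the decision assumes that each pathway would turn on its one chosen gene in progenitors. Does expression in the trunk establish that? Enhancers work differently between cell types, so an active pathway might use other targets in the tailbud. All twelve embryos would then agree on the same misleading answer.

Logic takes me only as far as that possibility. It took an experiment to show that it really happens with retinoic acid: at stages 24 and 25, RARβ is usually faint in the tailbud even though signalling is active, while Crabp2 does report it. The reason for the difference is unproven, and the evidence rests on small samples. Staining siblings for both genes would expose the mismatch.

I would therefore not eliminate a pathway on this survey alone. Include Crabp2 at every stage, and before discarding any quiet pathway, block it in tailbud explants to see whether a second target falls relative to vehicle controls. I am confident that faint RARβ alone cannot justify dropping retinoic acid.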